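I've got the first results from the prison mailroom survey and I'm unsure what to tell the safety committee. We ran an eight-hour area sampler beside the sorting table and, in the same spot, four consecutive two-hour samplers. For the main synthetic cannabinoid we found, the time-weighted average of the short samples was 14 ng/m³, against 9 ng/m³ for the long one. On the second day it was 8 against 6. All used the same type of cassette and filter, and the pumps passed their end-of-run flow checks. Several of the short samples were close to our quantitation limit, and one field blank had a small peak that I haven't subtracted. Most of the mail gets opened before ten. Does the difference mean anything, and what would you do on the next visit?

The difference may be real, but two days of results near the quantitation limit cannot establish that. Tell the committee that the cannabinoid was found in air on both days, provisionally at 6 to 14 ng/m³. These aren't personal exposures, and there is no established limit, but they justify local extraction for opening mail.

Check the blank first, because background counts four times in the short series. At 2 L/min, about 0.6 to 1.6 ng per filter would explain the gaps. Otherwise, the long filter may be losing its morning catch during further pumping.

Next time, run duplicate full-shift samplers beside duplicates changed once at ten, with at least three field blanks. Add spiked filters pumped with clean air for two and eight hours, plus personal samples on the sorters.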